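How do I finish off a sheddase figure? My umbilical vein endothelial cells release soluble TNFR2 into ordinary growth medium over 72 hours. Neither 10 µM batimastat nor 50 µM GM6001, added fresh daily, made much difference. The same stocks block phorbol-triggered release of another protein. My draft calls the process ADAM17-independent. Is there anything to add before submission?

Knock down ADAM17 stably, and let that result decide your claim. Both drugs can leave days of constitutive shedding largely untouched even when it requires ADAM17. Your phorbol control shows that they block acute cleavage of a different substrate, which does not validate them for this one.

1. Use at least two independent lentiviral shRNAs, because siRNA may wear off. Include non-targeting, empty-vector and untransduced cultures.
2. Start at one infectious unit per cell with magnet-assisted transduction. Allow 48 hours for expression, 48 hours in puromycin and 48 hours for recovery. Try about 1.2 µg/ml puromycin, adjusted by a kill curve.
3. Blot for ADAM17 when collection begins and ends. Watch for nonspecific bands on either side of it.
4. Collect fresh medium for 72 hours, run the ELISA and divide by cell number. Calculate the reduction as 1 − (knockdown ÷ non-targeting control), using at least three biological replicates and two isolates. Surface staining and lysates cannot replace this, since cellular receptor need not rise when shedding falls.
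5. Alongside this, express TIMP-1, TIMP-2 and TIMP-3 individually, with empty adenovirus as the reference. Inhibition by TIMP-3 alone fits ADAM17, but is not unique to it.
6. Titrate the adenovirus and assay caspase-3. TIMP-3 can kill cells within two or three days at a few hundred infectious units per cell, and ADAM17 depletion may make them more sensitive.

If both hairpins lower soluble TNFR2, report ADAM17 dependence, without claiming direct cleavage. Rule out a major role only if depletion is strong, release is unchanged and the confidence interval excludes a meaningful drop. No response to active TIMP-3 would reinforce that. Poor knockdown or disagreement between hairpins leaves the question open.

The evidence for this drug failure is limited and its cause is unknown. Plotting your inhibitor and knockdown results together will show whether it applies to your endothelial cells.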